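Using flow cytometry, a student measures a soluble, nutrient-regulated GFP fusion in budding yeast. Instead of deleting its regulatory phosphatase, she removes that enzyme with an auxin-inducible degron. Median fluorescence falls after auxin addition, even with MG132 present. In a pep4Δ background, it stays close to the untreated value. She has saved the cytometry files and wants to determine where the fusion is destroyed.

**1. What do the medians establish?**

They show that loss of fluorescence requires Pep4. A conventional cytometer totals the signal from each cell, so it cannot tell protein preserved in the vacuole from protein that never left the cytoplasm. Without Pep4, altered amino acid pools and TORC1 activity might prevent the phosphorylation that triggers degradation. This mechanism has not been tested and its frequency is unknown, but even complete protection could be indirect.

**2. Which measurements matter most?**

First, she should image both backgrounds, with and without auxin, after CMAC staining, and quantify vacuolar and cytoplasmic GFP separately. A direct substrate should collect in the vacuoles of auxin-treated pep4Δ cells.

Second, she should seek delivery in cells that have Pep4. Because GFP resists vacuolar proteases, auxin should produce luminal fluorescence and a band near 27 kDa on a blot. The fraction free GFP / (free GFP + full-length fusion) should rise with auxin and fall without Pep4. A tagged, endocytosed transporter provides a positive control.

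Third, she should compare gel mobility in all four conditions, treating half of each extract with phosphatase. Less phosphorylation in pep4Δ cells would point upstream of degradation.

**3. What controls remain, and what may she conclude?**

She should inspect histograms from independent cultures, since medians can conceal differently behaving subpopulations. She should verify that MG132 stabilizes a known proteasome substrate in these cells. She should also run a cycloheximide chase in auxin-treated pep4Δ cells. Continued decay suggests another route, which she can test by adding MG132. Cycloheximide activates TORC1, so she must also compare levels without it.

Vacuolar accumulation together with Pep4-dependent GFP release supports vacuolar degradation. If the protected protein is cytoplasmic, the site stays unresolved. For now, her data fit either vacuolar degradation or an indirect effect of vacuolar function on stability.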